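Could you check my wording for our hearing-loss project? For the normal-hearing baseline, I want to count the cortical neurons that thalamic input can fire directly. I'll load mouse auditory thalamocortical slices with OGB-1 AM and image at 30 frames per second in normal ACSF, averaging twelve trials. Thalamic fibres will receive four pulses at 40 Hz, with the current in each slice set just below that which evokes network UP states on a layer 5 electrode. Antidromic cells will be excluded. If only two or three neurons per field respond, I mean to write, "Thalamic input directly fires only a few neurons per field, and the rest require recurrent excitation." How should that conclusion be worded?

Your images will show cells with a detectable average calcium rise at one particular current. Your sentence describes all the cells that thalamic input is able to fire, so we need to see what lies between those two things.

Some of the gaps are modest. OGB-1 can miss single spikes, and averaging dilutes occasional responses, but four pulses give reliably driven cells a fair chance of appearing. You have already dealt with antidromic cells. Frames lasting 33 milliseconds cannot separate direct spikes from those relayed through another neuron, although including relayed spikes would inflate the count and so cannot explain a small one.

The larger gap comes from how you choose the current. As you turn it up, you recruit more thalamic fibres, which fire more cortical neurons directly. Once enough of those neurons fire, they start an UP state. By staying just below that point, you have arranged to keep the directly fired group too small to ignite the network. A stronger stimulus might directly fire many of your silent cells, but their responses would then be mixed into the UP state. Seeing them active only during UP states would therefore not show that they need recurrent excitation, and nothing in this design removes recurrence to test that.

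This also matters for your later comparison. If hearing loss makes cortex more excitable, UP states could begin at a lower current, and you could count fewer responders even with unchanged thalamic connections.

Write: "With thalamic stimulation set just below UP-state threshold, two to three neurons per field showed detectable calcium responses." Leave out "directly", "only" and the claim that the rest require recurrent excitation. I am confident the design supports just this narrower statement. Using the count as your baseline for how many neurons thalamic input can fire risks a substantial underestimate.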